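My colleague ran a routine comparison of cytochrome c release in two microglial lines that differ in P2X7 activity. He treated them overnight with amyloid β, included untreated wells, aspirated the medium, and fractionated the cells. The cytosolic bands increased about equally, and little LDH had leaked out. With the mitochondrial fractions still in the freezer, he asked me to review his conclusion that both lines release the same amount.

Compare how much cytochrome c each line loses from its mitochondria relative to its own untreated control. Blot the frozen fractions, and divide cytochrome c by a marker unaffected by treatment, such as COX IV, to obtain m. Calculate L = 100 × (1 − m_treated/m_untreated), and report the difference between lines in percentage points, with a confidence interval across independent experiments.

The matching cytosolic bands show only what the cells retained. Microglia appear to package released cytochrome c into microvesicles in a P2X7-dependent way, so the line that releases more may also export more. Dividing by the cellular total cannot recover the exported protein, and low LDH does not exclude shedding.

Evidence for this route is limited, so test it in the repeat. Save every well's medium, return floating cells to the harvest after 10 minutes at 800 × g, and pellet vesicles at 10,000 × g for about 30 minutes, all at 4°C. Check at equal cell equivalents whether cytosolic and vesicular gains match mitochondrial loss. Until they do, call L net depletion.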